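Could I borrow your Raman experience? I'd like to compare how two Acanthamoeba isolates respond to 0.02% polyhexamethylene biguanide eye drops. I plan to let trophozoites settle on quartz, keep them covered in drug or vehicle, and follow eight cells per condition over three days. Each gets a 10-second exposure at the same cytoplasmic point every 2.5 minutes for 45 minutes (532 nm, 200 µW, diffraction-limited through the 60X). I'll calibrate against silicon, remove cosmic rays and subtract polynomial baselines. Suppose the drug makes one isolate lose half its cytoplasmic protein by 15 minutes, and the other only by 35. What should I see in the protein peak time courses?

Let's ask what differs between our traces besides protein loss. We deliver 19 exposures of 2 mJ each, and drug-injured cells might tolerate light less well than vehicle cells, so damage needn't cancel. But 200 µW should heat weakly absorbing, water-covered cytoplasm by roughly a degree at most. We might bleach some cytochrome resonance signal, but destroying half the bulk protein signal is implausible. Comparing with treated cells measured only at the end would check this.

We also measure concentration within a tiny volume, and silicon calibration cannot correct for a cell moving or changing shape. Vehicle cells crawl, while treated cells round up, and shrinkage could partly mask leakage. A passing vacuole gives an erratic dip, though, which we can distinguish from sustained loss. Hiding a halving would take a comparable halving of volume, which we would see, so let's image and recentre before each exposure.

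We should therefore see phenylalanine near 1004 cm⁻¹ and amide I near 1660 cm⁻¹ fall in both isolates, reaching roughly half at 15 minutes in one and 35 in the other, while vehicle traces fluctuate around a steady level. We should favour phenylalanine, because water and lipid overlap amide I, and normalise to each cell's starting intensity, since normalising to total spectral area could cancel the loss.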